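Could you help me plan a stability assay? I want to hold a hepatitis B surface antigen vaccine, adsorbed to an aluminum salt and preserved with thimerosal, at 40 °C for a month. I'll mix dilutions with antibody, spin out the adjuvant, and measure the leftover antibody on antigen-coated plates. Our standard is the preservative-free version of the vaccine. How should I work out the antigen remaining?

Thimerosal lowers maximum signal and changes slope in competitive ELISAs of adsorbed poliovirus-like particles, and I suspect yours is vulnerable too. Lower signal reads as more antigen, so your standard might flatter the vaccine.

Spend one plate on dilutions of antigen-free placebo and unheated vaccine, each with and without thimerosal. If placebo signal holds and the curves coincide, keep your standard. If placebo signal drops, that's interference, and my first bet is identically formulated vaccine kept at 4 °C as the reference. It hides its own damage, so report loss relative to it. Switch only if known samples give 80–120% recovery.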